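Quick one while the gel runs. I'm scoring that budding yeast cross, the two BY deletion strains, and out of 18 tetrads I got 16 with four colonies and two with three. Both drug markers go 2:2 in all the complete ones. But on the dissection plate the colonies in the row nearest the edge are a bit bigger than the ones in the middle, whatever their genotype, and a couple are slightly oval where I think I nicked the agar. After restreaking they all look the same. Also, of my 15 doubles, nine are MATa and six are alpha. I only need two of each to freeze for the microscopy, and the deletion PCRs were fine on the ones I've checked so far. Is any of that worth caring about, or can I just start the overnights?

Start the overnights. None of that is worrying, and it looks like a good cross.

You recovered 70 of 72 spores, or 97% viability, and both markers segregate 2:2. Fifteen doubles is close to the 17 or 18 expected for unlinked genes, and nine to six is as even a mating-type split as you could expect from that number. Colonies near the edge grow larger because they have fewer neighbours competing for nutrients, and oval ones are just following the nick in the agar. Since the differences ignore genotype and disappear on restreaking, you can forget them.

Choose two MATa and two alpha doubles from complete tetrads, ideally different ones, and make sure those four are among the ones with both deletions confirmed by PCR. Grow a single colony of each in 3 to 5 ml of YPD at 30 °C, add glycerol to 15% final, and freeze at -80 °C.

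If the parents were the usual BY4741 and BY4742 derivatives, met15 and lys2 are segregating too. Patch your four onto plates lacking methionine or lysine and record the result, so you can match them to your controls and supplement the imaging medium properly. That needn't hold up the freezing.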